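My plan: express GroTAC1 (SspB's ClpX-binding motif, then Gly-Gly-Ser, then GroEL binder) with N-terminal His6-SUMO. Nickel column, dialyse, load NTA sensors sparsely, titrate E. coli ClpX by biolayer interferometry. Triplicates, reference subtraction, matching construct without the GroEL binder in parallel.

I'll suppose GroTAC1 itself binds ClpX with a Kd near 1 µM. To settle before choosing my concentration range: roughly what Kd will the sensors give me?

If these sensors gave me the wrong Kd despite clean controls, I would look for something both constructs share. One candidate is SUMO, right beside the ClpX-binding motif. But in native SspB that motif already follows a folded domain and a flexible linker, and its key contacts lie at its C-terminal end. An N-terminal tag roughly reproduces that arrangement. A tenfold shift would require SUMO to hide the motif about 90% of the time or make its own favourable contact with ClpX, and I see little reason for either.

The other candidate is avidity. A ClpX hexamer carries several motif-binding domains and could bridge neighbouring peptides, giving an artificially tight Kd that reference subtraction would miss. That could be substantial on a crowded sensor, but sparse loading limits it. I would suspect it only if dissociation had a slow tail that shrank at still lower loading.

So I expect the sensors to give roughly 1 µM, within a factor of a few. I would titrate about 0.1 to 10 µM ClpX in twofold steps, counting ClpX on the same basis, hexamer or subunit, as in the assumed Kd.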